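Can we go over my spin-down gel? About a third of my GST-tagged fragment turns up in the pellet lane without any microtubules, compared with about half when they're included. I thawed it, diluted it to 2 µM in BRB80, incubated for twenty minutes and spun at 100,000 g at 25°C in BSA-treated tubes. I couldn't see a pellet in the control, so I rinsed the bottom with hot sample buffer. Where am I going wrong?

Your fragment most likely contains aggregates from freezing and thawing, and the missing step is a preclearing spin. An invisible pellet is normal with a few micrograms of protein. These are the causes I'd consider, in order:

- Aggregates are already in the stock. Spin it at 100,000 g for 15 minutes at 4°C just before use, then remeasure the supernatant's concentration.
- The fragment precipitates in BRB80, which is fairly low in salt and only pH 6.8. Try adding 50 mM KCl to all samples, bearing in mind that salt can weaken binding.
- Hot sample buffer recovers protein from the wall or leftover supernatant. Add 0.05% Tween 20, spin through a warm 40% glycerol cushion containing taxol, and rinse the interface before removing it.

To distinguish them, incubate precleared fragment in two tubes without microtubules, spin only one, then empty and extract both as before. If both are clean, it was the stock. Signal only after spinning means fresh precipitation, while signal in both means sticking or carryover.

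If it persists, try fresh protein or cleave off the GST, which dimerises. The increase with microtubules may well be real binding, but get the background below about 10% before quantifying it.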